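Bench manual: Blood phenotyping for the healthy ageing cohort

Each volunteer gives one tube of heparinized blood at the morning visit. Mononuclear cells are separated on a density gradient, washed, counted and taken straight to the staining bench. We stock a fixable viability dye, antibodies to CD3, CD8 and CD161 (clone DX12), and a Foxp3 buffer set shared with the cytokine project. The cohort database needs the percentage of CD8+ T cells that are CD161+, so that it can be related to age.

Stain CD161 on the surface, in the usual cocktail with CD3 and CD8. Surface staining becomes misleading after strong activation, such as 12 hours of PMA/ionomycin, which appears to drive CD161 into the cell. In those cultures, DX12 is added after permeabilization with the cytokine antibodies to recover signal. The cohort's cells go directly from isolation to staining, so they have had no stimulation to cause that loss.

1. Transfer about one million cells to each tube and wash in protein-free PBS, because free protein competes for the fixable viability dye.
2. Apply the dye as its manufacturer directs, then wash in staining buffer. Dead cells bind antibodies nonspecifically and must be excluded.
3. Block Fc receptors to reduce unwanted antibody binding, particularly to monocytes.
4. Add titrated anti-CD3, anti-CD8 and anti-CD161 together for 30 minutes at 4°C in the dark. Surface CD161 is accessible on resting cells, so the Foxp3 buffers are unnecessary.
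5. Prepare a parallel tube with everything except anti-CD161, along with single-stain controls. The first helps place the boundary for dim cells, and the others allow compensation.
6. Wash twice in staining buffer to remove unbound antibody. Acquire promptly, using consistent instrument settings so that visits can be compared.
7. Gate on lymphocytes, single cells, live cells and then CD3+CD8+ cells. Requiring CD3 excludes NK cells, which can carry both CD8 and CD161.
8. Divide the CD161+ count in that gate by the total count in the gate and multiply by 100. Enter this as surface CD161 on resting CD8+ T cells, so that later users know what was measured.

Revisit the staining order if the cohort ever adds a stimulated cytokine assay. For the present comparison with age, the ordinary surface percentage can be used as it stands.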